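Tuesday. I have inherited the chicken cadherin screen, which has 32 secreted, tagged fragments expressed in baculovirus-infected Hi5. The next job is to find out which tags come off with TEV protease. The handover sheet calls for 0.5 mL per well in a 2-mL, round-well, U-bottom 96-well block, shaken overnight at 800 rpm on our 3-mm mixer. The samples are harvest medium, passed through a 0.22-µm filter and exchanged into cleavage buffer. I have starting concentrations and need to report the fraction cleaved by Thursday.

That block, orbit and speed make me pause, because I would not use them together for an infected culture. Hi5 and swollen Sf9 can sink at 800 rpm, and I would run them at about 1,200 during both amplification and expression. But these samples have been filtered, so there are no cells to keep suspended. Substrate and protease are both dissolved and will stay distributed once mixed. The 800 rpm on the sheet is fine, and I will use it.

My plan is therefore a routine digest.

1. I will check that the buffer suits both partners. The cadherin fragments need their calcium, and I want to avoid strong reducing conditions for any that contain disulfides.
2. I will save a starting aliquot of every sample, then set up one well with protease and one without. A substrate that I know cleaves well goes on the same block as a positive control.
3. From the measured concentrations, I will add 1 µg of TEV protease per 50 µg of substrate, bring each well to 0.5 mL, and mix by pipetting.
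4. I will close the block with a solid mat, since nothing needs to breathe, and leave it overnight at room temperature and 800 rpm. An aliquot taken at two hours and heated in SDS sample buffer will identify the fast reactions.
5. Tomorrow I will run the starting, two-hour and overnight samples beside their untreated controls. A protease-only lane will keep me from mistaking the enzyme for a product.
6. With equal loading and unsaturated bands, I will estimate the fraction cleaved as 1 − (intact band with protease ÷ intact band without protease). I will also confirm that a product of the expected size appears.

If a fragment resists while the positive control cuts, I will try more enzyme and then consider whether its cleavage site is inaccessible.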